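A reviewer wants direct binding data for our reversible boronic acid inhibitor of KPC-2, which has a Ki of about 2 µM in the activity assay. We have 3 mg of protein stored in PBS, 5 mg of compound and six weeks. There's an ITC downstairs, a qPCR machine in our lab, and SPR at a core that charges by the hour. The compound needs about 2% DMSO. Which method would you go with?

I'd go with ITC. A 2 µM affinity is well within its range, it gives the Kd and stoichiometry the reviewer wants, and you have enough material. Your 3 mg is about 100 nmol, and a small-cell instrument uses roughly 0.3 mg per run. An older 1.4 mL cell would allow only one or two runs at that concentration, so check the model first.

Dialyze the protein overnight into 10 mM HEPES with 150 mM NaCl at the assay pH, getting phosphate below 0.5 mM. Phosphate competes for the KPC-2 active site, so PBS could make your compound look two to three times weaker. Keep the HEPES dilute, since it can also interfere at high concentration. Remeasure Ki in this buffer so that Kd and Ki are comparable, as a value obtained in phosphate may be too high. Avoid Tris, glycerol and sugars, which can complex boronic acids. Dilute the compound into the final dialysate and bring both solutions to exactly 2% DMSO, because even a small mismatch can swamp the binding heat.

Start with 30 µM protein in the cell and 300 to 400 µM compound in the syringe, after checking that it stays dissolved. At 25 °C, use a discarded 0.4 µL injection followed by 18 injections of 2 µL, spaced 180 seconds apart. Some boronic acids bind slowly, so lengthen the spacing if the peaks tail. Run a compound-into-buffer blank and aim for three replicates. If the heats are tiny, repeat at 15 or 35 °C, since the binding enthalpy may be near zero at 25 °C.

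I'd also spend an afternoon on a thermal shift in the qPCR machine, using about 3 µM protein, 5× SYPRO Orange and 0 to 200 µM compound in the same buffer at constant DMSO. It takes little protein and provides supporting evidence, though not a reliable Kd.

SPR is the fallback if the compound is too insoluble or the heats remain too small, and the better choice if the reviewer wants on and off rates. It needs immobilization and solvent correction, so decide by week three to leave time for booking.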